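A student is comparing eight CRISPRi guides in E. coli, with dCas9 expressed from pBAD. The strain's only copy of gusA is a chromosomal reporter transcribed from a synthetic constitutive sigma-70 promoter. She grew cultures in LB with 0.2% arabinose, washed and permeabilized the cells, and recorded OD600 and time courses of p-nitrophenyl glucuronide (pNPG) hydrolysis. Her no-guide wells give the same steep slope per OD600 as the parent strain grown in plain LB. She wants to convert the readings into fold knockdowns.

Begin with what sets the amount of enzyme. Let E be activity per cell without a guide or added sugar, s the fraction remaining after any direct effect of arabinose, and r the fraction remaining after guide repression. With assay background b, the control reads Es + b and a guide culture reads Esr + b. Their ratio approaches the true knockdown, 1/r, only while both signals are well above background.

Trouble arises when gusA has its native promoter. There, 0.2% arabinose makes s small, probably through catabolite repression, and squeezes both readings toward b. One would then omit arabinose and rely on leaky dCas9 expression. Here the promoter is constitutive, and the arabinose-treated control is as active as the parent in plain LB. Thus s is about 1, and normal induction is appropriate.

The calculation follows from how the color forms.

1. GusA releases yellow p-nitrophenol from pNPG. With substrate in excess, absorbance at 405 nm rises at a rate proportional to the enzyme present. Fit a slope to the linear portion of each trace.
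2. Background adds to that rate, so subtract the slope of a blank containing no enzyme.
3. The number of cells in a well is proportional to their volume times their density. Therefore, calculate units as 1000 × corrected absorbance change per minute / (cell volume in mL × OD600).
4. Control units are now proportional to E and guide units to Er. Divide the no-guide units by the guide units, both from arabinose-treated cultures, to obtain 1/r.
5. Rank the guides by this ratio, using independent cultures to estimate uncertainty. Where a slope cannot be distinguished from the blank, report the knockdown as a lower bound.

She can analyze the data she already has and keep using 0.2% arabinose for further guides.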